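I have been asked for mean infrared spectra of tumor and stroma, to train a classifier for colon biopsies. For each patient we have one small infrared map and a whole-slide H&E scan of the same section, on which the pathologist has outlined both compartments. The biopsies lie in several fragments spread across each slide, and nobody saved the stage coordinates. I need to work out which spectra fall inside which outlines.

Every training label depends on placing the map correctly. If I cluster both images and maximize mutual information (MI), tissue lying on glass can count as agreement, so fragment edges may win even with a separate background class. I will mark background in both images, using uncorrected absorbance for infrared, and maximize restricted mutual information: MI + m·log(1−α) + b·log(1 + αm/b), with α = 0.25. Here m and b are the pixel fractions that are background in exactly one image and in both. The last term vanishes when b = 0. I will transfer outlines only after checking that the glands overlap.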